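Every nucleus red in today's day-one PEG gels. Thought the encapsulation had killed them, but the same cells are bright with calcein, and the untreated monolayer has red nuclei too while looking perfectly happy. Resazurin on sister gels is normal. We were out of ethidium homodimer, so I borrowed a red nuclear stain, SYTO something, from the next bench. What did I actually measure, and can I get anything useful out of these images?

You almost certainly measured total cells. SYTO dyes cross intact membranes and stain nucleic acids in both live and dead cells, whereas ethidium homodimer only enters damaged ones. Red nuclei in your healthy monolayer are exactly what you'd expect, and the calcein and resazurin both suggest the encapsulation went fine. Check the tube for the full name, since the similarly named SYTOX dyes are dead cell stains.

You can probably still get a viability estimate from these images:

1. Count the red nuclei to get the total. Use individual slices or a 3D count, because projections merge cells at different depths. SYTO also stains RNA, so you may need to threshold out some cytoplasmic signal.
2. Score each nucleus for calcein in the same cell, using one threshold across comparable images. Red with green is live, and red alone is presumed dead.
3. Divide the double-positive count by the total, aiming for a few hundred cells over several fields per gel. Treat each gel as one replicate.
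4. Check the result against depth. If red-only cells appear mainly where the green signal fades, poor calcein penetration or light loss could be responsible, so restrict counting to depths where both channels are clear.

Report this as the calcein-positive fraction of SYTO-stained cells, and keep it separate from any ethidium results. The red channel also shows cell density, clumping and whether cells settled before gelation.

For a conventional day-one result, stain a spare gel today with about 2 µM calcein AM and 2 to 5 µg/mL propidium iodide for 30 to 45 minutes at 37°C, then rinse and image promptly without fixing. Anyone doing flow cytometry is likely to have propidium iodide, and it works with your usual ethidium filters. Use a gel that hasn't seen SYTO, since the signals may overlap. Include a control killed with 70% ethanol for 30 minutes, which should turn red while a fresh healthy monolayer stays almost entirely green.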